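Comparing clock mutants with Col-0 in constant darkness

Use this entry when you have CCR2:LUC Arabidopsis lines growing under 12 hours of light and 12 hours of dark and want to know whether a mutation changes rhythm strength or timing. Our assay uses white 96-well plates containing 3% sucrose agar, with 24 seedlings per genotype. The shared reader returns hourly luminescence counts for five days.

1. Book the reader before sowing, and sow separately for each run. Loaded plates should never queue.
2. Entrain on growth plates, transfer six-day-old seedlings shortly before lights-off, and record from that dusk. Recovery days in wells sound helpful, but they can progressively flatten rhythms. Three extra cycles can cost about a quarter of your fits and delay peaks by about three hours.
3. Give all genotypes equal time in wells. Otherwise, a scheduling difference can pass for a mutant phenotype.
4. Fit the same window, at least three cycles long, by FFT nonlinear least squares. Use the second circadian peak for phase and the standard deviation of period for precision, so that runs are comparable.
5. Report percentage failures and inclusive relative amplitude error (RAE), calculated as (sum of fitted RAEs + number of failures) / total seedlings. Higher values mean weaker rhythms. Averaging only successful fits conceals the worst traces.
6. If waiting is unavoidable, first test age-matched controls given zero to three cycles. The estimates above come from a single laboratory, and the cause is unknown.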